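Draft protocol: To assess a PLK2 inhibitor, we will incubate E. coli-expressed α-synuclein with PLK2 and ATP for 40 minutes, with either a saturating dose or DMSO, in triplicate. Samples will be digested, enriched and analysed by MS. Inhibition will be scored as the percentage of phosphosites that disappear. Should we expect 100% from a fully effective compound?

Comments: This score assumes that the readout is zero when the enzyme does nothing. Any signal with another origin survives inhibition, and sets a floor. Here, sites unrelated to PLK2 could make complete inhibition look partial, so you may get well under 100%.

Bacterially produced α-synuclein can show phosphosites without any added kinase, and their irregular detection could also mimic disappearance. Their source is unresolved and not every lab sees them, so establish your own floor.

1. Add at least three reactions with the same substrate batch, ATP and DMSO, but no PLK2.
2. Spike all samples with β-casein, digest, enrich and measure identically, and inject these controls first.
3. Keep only sites whose normalised peak areas rise reproducibly above the controls with uninhibited PLK2.
4. Score inhibition as the fall in those areas towards control levels, and also measure Ser129 by quantitative immunoblot in all samples, since it is PLK2's main site and lies in an acidic tail that MS can miss entirely.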